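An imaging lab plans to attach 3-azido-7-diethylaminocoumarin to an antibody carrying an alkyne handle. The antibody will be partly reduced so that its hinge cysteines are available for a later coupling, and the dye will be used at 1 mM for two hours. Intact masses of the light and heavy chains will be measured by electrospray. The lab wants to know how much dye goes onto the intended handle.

An aryl-type azide can change a protein's mass without any click reaction. Millimolar azidocoumarin does so to a reduced bacterial peroxiredoxin within an hour, which makes an antibody with free thiols worth checking.

**Why is counting peaks at +258.28 Da insufficient?**

That shift represents the click product, which keeps the whole reagent. The peroxiredoxin products are assigned as reagent addition minus N₂ and as sulfur loss. Search each chain at +230.27 and −32.06 Da too, extending deconvolution below the parent.

**Which sample should serve as the dye-only control?**

Use antibody with an azide-free analogue, such as the matching aminocoumarin. Otherwise, a reaction of the azide could be blamed on the fluorophore.

**When can conjugation go ahead?**

Incubate partly reduced, alkyne-free antibody with azide or vehicle, without copper, matching concentration, buffer, lighting and the full two hours. Desalt and compare masses. New peaks mean that the reagent modifies the antibody, in which case try capping the thiols first, exclude light and retest. Conjugate once that comparison shows no new peaks.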